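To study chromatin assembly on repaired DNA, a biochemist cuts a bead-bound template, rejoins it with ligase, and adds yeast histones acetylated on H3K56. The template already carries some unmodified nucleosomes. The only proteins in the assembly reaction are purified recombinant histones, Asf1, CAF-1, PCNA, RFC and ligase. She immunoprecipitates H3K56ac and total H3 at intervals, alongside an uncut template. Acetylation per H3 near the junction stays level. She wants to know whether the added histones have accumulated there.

**1. Start by dividing H3K56ac recovery by H3 recovery from the same sample. How is the full analysis done?**

Express each immunoprecipitate as a fraction of its input, correcting for input dilution. Calculate R = (H3K56ac IP/input)/(H3 IP/input) near the junction, and divide each value by the one obtained before the acetylated histones were added. Repeat this for the uncut template, and plot the two separately with the variation between independent reactions. Plot H3 IP/input as well, since it shows whether overall occupancy changed. Finally, confirm cutting and rejoining on a gel or by PCR across the junction.

**2. Could the acetylated histones have arrived and then lost their mark?**

That is a real concern in living budding yeast. Sirtuins appear to remove H3K56ac at a repaired break fast enough to keep the ratio flat, and revealing even a passing rise calls for a parallel culture with 25 mM nicotinamide. This reaction, however, contains only a known set of purified proteins, and none is a deacetylase. An acetylated histone that reaches the DNA keeps its mark. Nicotinamide would have no target, so she can proceed without an inhibitor arm.

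**3. What should she conclude from the level trace?**

She should first complete the usual assay controls. Chromatin assembled with known proportions of acetylated H3 will show how small an increase she can detect, while unmodified chromatin and a mock immunoprecipitation will establish background. If those controls work, the ordinary reading holds: the added histones have not detectably accumulated near the junction under these conditions. If total H3 also stays level, there is no evidence of net assembly either. She should report that result with its detection limit, then examine the reaction itself, including chaperone activity and PCNA loading.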